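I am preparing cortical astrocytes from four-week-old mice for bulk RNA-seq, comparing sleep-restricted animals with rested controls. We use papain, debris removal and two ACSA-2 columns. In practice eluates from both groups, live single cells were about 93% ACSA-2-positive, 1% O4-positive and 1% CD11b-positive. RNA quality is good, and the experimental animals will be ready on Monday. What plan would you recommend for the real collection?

Run your ACSA-2 selection exactly as you practised it. Juvenile preparations need an earlier anti-O4 depletion when oligodendroglia follow astrocytes into the eluate, where they can reach about a third of the cells. Your eluates contain only 1% O4-positive cells in both groups, so that problem is absent. An added column would take time and lose cells while removing almost nothing. On Monday, process rested and restricted samples side by side, keep a little of each for your usual stain, and promptly lyse the rest for sequencing.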